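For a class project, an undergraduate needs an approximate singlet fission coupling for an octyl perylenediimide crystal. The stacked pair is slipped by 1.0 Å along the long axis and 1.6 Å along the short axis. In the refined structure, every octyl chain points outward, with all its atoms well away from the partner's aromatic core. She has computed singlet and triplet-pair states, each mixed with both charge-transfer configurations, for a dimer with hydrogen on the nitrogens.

The coupling arises where the two cores' active orbitals meet. Chains lying over a neighbouring core can change it up to about twofold, and then at least ethyl must be kept. Her chains lie clear of that region, so hydrogen caps are adequate.

Her initial and final states have overlap S_if and Hamiltonian elements H. Orthogonalising them symmetrically subtracts the overlap times their mean energy from H_if and rescales the remainder, giving

V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²).

She should evaluate this for both exciton combinations with her existing model and report the approximate couplings.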